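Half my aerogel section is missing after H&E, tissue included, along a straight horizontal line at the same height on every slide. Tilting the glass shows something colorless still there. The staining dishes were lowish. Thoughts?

The low dishes are almost certainly the cause. A straight line at the same height on every slide marks a liquid level, and the colorless material is probably the rest of your section, unstained and recoverable. If the slides stood upright, it should be the half nearest the label.

To confirm, look at that area under the microscope with the condenser iris nearly closed, where unstained tissue should show up as outlines continuing across the line. There are two likely explanations:

- The xylene was low, so wax remained above the line and kept both stains out. This is my first guess, since one low dish would do it. On an uncoverslipped slide, leftover wax repels water and looks bright between crossed polarizers, although the final clearing xylene may since have removed it.
- Both the hematoxylin and eosin were low. If only one had been, that half would be pink or blue.

The same rescue covers both, so try it on one slide first:

- Soak off any coverslip in xylene without prying. This can take hours to days if the mountant has set.
- Dewax in three changes of fresh xylene for 5 minutes each, then rehydrate through 100%, 95% and 70% ethanol to water.
- Remove the old hematoxylin with 1% acid alcohol until the stained half is pale, rinse well, and repeat your usual H&E.

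Move the rack gently and rinse in dishes of still water, because aerogel can lift off easily. If it does lift, or you need closely matched color for analysis, cut fresh sections and dry them overnight at 37 °C before baking. If yours is polyurea-crosslinked silica aerogel, try egg albumin-coated glass for these, since it tends to wash off charged slides.

Before the next run, stand a blank slide in the rack and fill every dish, including the alcohols and rinses, to at least 1 cm above where the sections sit. Mark that level on each dish, and mount sections toward the bottom of the slide for extra margin.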